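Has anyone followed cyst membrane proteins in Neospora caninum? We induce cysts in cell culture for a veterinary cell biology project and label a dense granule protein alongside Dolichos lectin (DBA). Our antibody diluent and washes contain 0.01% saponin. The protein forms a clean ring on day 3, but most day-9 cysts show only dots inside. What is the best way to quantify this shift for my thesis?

First establish that the shift exists before staining. In Toxoplasma, detergent sensitivity rises with cyst age, and continuous saponin at your concentration can strip GRA5 from mature rims, imitating inward movement. I cannot promise Neospora behaves alike, but you can check.

Fix sister coverslips at each age in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. Expose one to 0.01% saponin for 10 minutes only, then leave detergent out of everything, including washes. Block another in 0.01% saponin and a third in 0.2% Triton X-100 for 30 minutes, keeping those detergents throughout staining.

Keep all three, because pulsed Toxoplasma cysts aged 1 to 3 days show no DBA staining. The stronger treatments reveal young walls, and Triton also serves as an extraction control. For the same reason, select cysts using transmitted light and a bradyzoite marker.

Report ringed cysts divided by imaged cysts for each age and treatment. If day-9 rings appear with the pulse, your diluent was probably removing them. The dots alone could be either displaced or newly accessible protein.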